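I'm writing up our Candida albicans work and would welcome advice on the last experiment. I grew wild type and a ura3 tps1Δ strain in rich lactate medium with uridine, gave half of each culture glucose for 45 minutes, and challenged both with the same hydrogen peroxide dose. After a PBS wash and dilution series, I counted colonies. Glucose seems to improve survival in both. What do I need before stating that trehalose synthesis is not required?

The natural first move is to add replicates and normalize to untreated cells, but that could just reproduce a bias. This mutant loses viability in PBS within 20 minutes, apparently through hypoosmotic shock. Your result is true survival multiplied by d(stressed)/d(unstressed), with d the fraction that survives dilution. Peroxide and glucose could each change d, so apparent protection may conceal no benefit, or even harm.

1. Switch to prototrophs with matched markers, since trehalose is made from UDP-glucose.
2. Most importantly, compare counts after 20 minutes, or your longest delay, in PBS and 1 M sorbitol against counts from fresh medium. Include every strain and treatment.
3. Provided recovery is good, repeat the assay using sterile sorbitol for all quenches, washes and dilutions.
4. Lower the mutant's peroxide dose until both gains and losses are measurable. Compare glucose with no glucose at that dose.
5. Measure trehalose before and after peroxide, because accumulation may appear only under stress.

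Withhold "not required" until then. No general correction factor can rescue the old counts, and if your answer changes, these combined alterations won't show that the diluent alone was responsible.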